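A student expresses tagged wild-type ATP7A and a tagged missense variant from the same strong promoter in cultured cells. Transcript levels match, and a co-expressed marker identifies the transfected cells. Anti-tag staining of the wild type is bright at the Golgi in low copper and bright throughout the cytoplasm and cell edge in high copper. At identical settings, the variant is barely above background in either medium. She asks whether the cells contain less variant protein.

Most people would first compare background-subtracted fluorescence and read a weaker signal as less protein. We can derive when that works.

Suppose a cell contains N molecules spread over an image area A, each contributing signal k. The mean brightness above background is kN/A. The protein is visible when this exceeds a detection threshold T, which requires N > TA/k.

A blank image can therefore arise because N falls or because A grows. Endogenous ATP7A clears the threshold mainly when confined to the Golgi. An unstained patient line with normal RNA may thus contain a normal amount of dispersed protein, and it needs a Western blot.

Here, however, the wild type stays bright when copper spreads it across the cell. At this expression level, kN/A exceeds T even for large A. Dispersal cannot explain the faint variant, so N must be lower.

She can proceed as usual. She should sum the background-subtracted signal over each marker-positive cell, divide the variant mean by the wild-type mean, and report reduced protein abundance.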